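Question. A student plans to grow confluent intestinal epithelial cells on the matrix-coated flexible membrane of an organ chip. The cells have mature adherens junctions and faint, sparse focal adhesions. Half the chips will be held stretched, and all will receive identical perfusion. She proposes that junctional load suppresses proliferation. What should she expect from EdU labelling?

Model answer. Fluid shear is an unlikely confounder because perfusion is matched. Deforming the support, though, stimulates the cells' anchorage together with their connections to neighbours. An unselective stimulus yields the sum of its effects, which may have a different size or sign from the one under study.

In squamous carcinoma sheets, stretch can activate focal adhesion kinase (FAK) despite sparse adhesions, probably counteracting junctional growth inhibition. Her labelling might likewise stay level or rise, appearing to refute a correct proposal. For intestinal chips this remains a suspicion, as findings are inconsistent between laboratories and junctional load stimulates some epithelia.

She should first see whether stretch increases basal FAK phospho-Tyr925. If so, she should compare stretched and static chips with FAK inhibited, perfusing PF-573228 from two hours before stretch until labelling ends, titrated from 10 µM and with vehicle controls. Her proposal then predicts a decrease, which α-catenin knockdown should abolish and control knockdown should spare, both in the inhibitor's presence.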